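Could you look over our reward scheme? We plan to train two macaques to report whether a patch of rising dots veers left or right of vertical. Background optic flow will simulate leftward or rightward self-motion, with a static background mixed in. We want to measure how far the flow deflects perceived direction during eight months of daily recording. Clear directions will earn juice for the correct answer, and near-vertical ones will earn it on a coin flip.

Eight months of coin-flip rewards is the detail that matters. In simulated learners with a criterion for each background, such rewards shift the criteria and shrink the measured illusion. Monkeys' illusions can fade too, probably through the same learning.

From first exposure, plot each flow's bias relative to the static background, adjusting for stimulus settings. If it falls, try rewarding around the estimated perceptual bias, which preserves a constant bias in simulation. Fit all backgrounds jointly:

Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S).

Here x is direction, Φ the cumulative normal and D a shared decision bias. Each background has its own lapses λ1 and λ2, noise S and perceptual bias P, which is zero for the static one.

Start boundaries at the means of moderately wide, informative priors. Once every direction has appeared on every background, refit after each trial. Reward "right" above P's posterior mean and "left" below, leaving D out.

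The fit mistakes learned criteria for perception, so compare both schemes on fresh, matched, counterbalanced backgrounds for about 30 sessions. Switch if only the new scheme holds the bias.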